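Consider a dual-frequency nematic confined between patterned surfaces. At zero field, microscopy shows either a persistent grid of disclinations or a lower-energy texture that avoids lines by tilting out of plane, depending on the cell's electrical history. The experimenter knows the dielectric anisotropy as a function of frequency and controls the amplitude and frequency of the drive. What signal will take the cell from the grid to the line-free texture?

Because the higher-energy grid persists, a barrier must protect it. Low-frequency drive raises the bulk director without necessarily crossing that barrier, so the grid can partly return afterward. Erasure therefore calls for disturbing the lines themselves. Strong director fluctuations near crossover do this, although their cause is unsettled. Since crossover drifts with temperature, sweep downward across it at constant, moderate voltage, initially about 8 Vrms over tens of seconds. You finish where the anisotropy is positive, so hold there until the cell is mostly upright and line-free. Switch off, and confirm erasure after relaxation.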